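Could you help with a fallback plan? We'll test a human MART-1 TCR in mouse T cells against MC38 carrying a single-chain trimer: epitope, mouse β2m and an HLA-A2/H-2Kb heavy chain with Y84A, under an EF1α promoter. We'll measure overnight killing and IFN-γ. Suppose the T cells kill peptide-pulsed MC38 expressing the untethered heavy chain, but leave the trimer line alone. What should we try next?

Most people would blame the receptor, but killing of the pulsed targets would show that it works.

I'd look at how the target was designed. You are taking a format established in molecules from one species and applying it to a hybrid. Modifications that are harmless in their original setting may not be tolerated among new partners, and joining the parts covalently doesn't ensure that they form something a receptor can recognize.

Your hybrid has a human groove on a mouse α3 domain, and the borrowed choices are mouse β2m and Y84A. That combination can draw no response at all from competent T cells, so you could spend months improving a TCR that was never at fault. The obvious next move, a disulfide trap between Y84C and the linker, can fail just as completely with mouse β2m. Nobody knows whether the β2m destabilizes the human domains or the substitutions disturb presentation.

Rebuild with human β2m, native Y84 and H74L (mature numbering). From the N-terminus, join the human β2m leader, your epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimeric heavy chain. This is the best-supported design, though it rests on one epitope and one TCR family, and which change restores recognition is unknown. Stain for surface human β2m, then repeat both assays beside a matched trimer carrying an irrelevant epitope. If there is still no response, vary the β2m species and groove substitutions separately, and choose by specific T-cell response.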